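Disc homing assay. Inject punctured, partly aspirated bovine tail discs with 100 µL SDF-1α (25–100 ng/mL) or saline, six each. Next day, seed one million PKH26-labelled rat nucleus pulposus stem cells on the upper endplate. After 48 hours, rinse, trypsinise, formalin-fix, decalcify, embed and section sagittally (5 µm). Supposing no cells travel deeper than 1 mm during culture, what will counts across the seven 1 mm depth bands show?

Let's imagine we found deep counts although no cells had gone there, and work backwards. Cells surviving trypsin on the endplate might have been dragged inward by the blade, which would affect saline discs too. But by then they are fixed and embedded. To populate deeper bands, many would have to break free, move millimetres and settle looking like cells within the tissue. We'd more plausibly get an occasional fragment along a score mark.

Could we instead be counting something else red? Endplate and matrix autofluoresce, and PKH26 can pass to neighbouring membranes. However, matrix glow is usually distinguishable from labelled cells, and membrane-bound dye is unlikely to cross millimetres of dense tissue in 48 hours. We could also lose this lipophilic dye in paraffin-processing solvents, so frozen embedding is the safer choice, but such loss would lower counts without shifting them deeper.

We should therefore see labelled cells confined to the first band, 0 to 1 mm, with the other six at or near zero in both SDF-1α and saline discs. That first band may include some residual surface cells, so its count alone wouldn't prove entry.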